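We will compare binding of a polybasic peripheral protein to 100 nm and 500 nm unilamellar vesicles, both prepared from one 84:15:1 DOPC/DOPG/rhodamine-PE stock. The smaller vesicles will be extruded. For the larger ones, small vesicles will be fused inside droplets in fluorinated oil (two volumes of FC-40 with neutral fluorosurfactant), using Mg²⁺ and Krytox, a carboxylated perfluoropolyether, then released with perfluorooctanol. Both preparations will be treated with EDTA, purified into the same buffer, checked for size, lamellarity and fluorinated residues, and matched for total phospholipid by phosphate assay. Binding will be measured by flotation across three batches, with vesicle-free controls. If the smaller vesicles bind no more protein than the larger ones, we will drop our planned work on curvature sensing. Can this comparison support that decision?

The decision requires that the two preparations differ in curvature and in nothing else that controls binding. For a polybasic protein, the main competing variables are accessible membrane area and surface charge.

Accessible area is adequately matched. With a bilayer about 4 nm thick, the outer leaflet holds roughly 54% of the lipid at 100 nm and 51% at 500 nm, and lamellarity is checked. Residual Mg²⁺ could screen charge and residual Krytox could add it, but EDTA, purification and the residue check address both. Vesicle-free controls cover protein that floats on its own.

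Surface charge also depends on the DOPG fraction, and a common stock fixes only its starting value. Extrusion should largely preserve that value. The larger vesicles, however, are rebuilt beside two volumes of oil containing a carboxylated surfactant, then exposed to perfluorooctanol. Krytox can pair with cationic groups and draw molecules into fluorinated oil, so it may remove choline-bearing DOPC in preference to anionic DOPG. Conversely, Mg²⁺ may bridge DOPG to Krytox at the discarded interface. Nothing ensures that the two lipids are recovered in equal proportion.

The planned checks would miss such a shift. Each lipid contains one phosphorus, so phosphate matching restores the total while concealing the ratio, and the residue check detects only what was gained. As an illustration, losing a third of the DOPC would raise DOPG from 15% to about 21%. Polybasic binding can rise steeply over that range, so the larger vesicles could bind as much protein as the smaller ones despite a real preference for curvature. Three batches would simply reproduce the bias. The shift is unmeasured, but it could produce exactly the result that ends the project.

The size range also limits a negative result. A 100 nm vesicle is five times more curved than a 500 nm one, but some sensors respond strongly only near 50 nm or below.

As it stands, the comparison cannot justify dropping the work. Before it is used that way, the DOPG-to-DOPC ratio should be measured in both finished preparations and matched, if necessary by extruding the smaller vesicles from a corrected mixture, and vesicles of about 50 nm or less with that same composition should be included.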